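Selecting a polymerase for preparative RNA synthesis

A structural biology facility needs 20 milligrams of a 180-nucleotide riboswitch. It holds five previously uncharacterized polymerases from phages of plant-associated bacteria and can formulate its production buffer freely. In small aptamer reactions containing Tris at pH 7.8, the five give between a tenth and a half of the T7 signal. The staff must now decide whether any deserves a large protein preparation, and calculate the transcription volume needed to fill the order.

Neither decision should be made until the candidates have been tested at pH 6.5. Kinship with T7 or SP6 does not guarantee a shared pH optimum. An enzyme with a sharp acidic peak may show only a half to a sixth of its attainable output in T7 buffer, and may still look poor at 7.0. Scaling directly from such readings can eliminate the best producer or waste nucleotides on an oversized reaction.

Begin with sound templates. Derive each promoter from motifs shared upstream of several genes in the source genome, as a fixed stretch before the capsid gene may omit part of it.

Next, assay every enzyme, including T7, at pH 6.5 and 7.5 at 37 °C. Add 6.0 and 8.0 when material permits. Lower temperatures can wait unless the phage's habitat points to them. Tris has little capacity below pH 7, so substitute 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0. Verify pH in the warm mixture containing NTPs and magnesium, and run two buffers at one pH to expose buffer effects.

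Before rejecting a weakly active enzyme, scan pH 6 to 9 in half units, continuing outward if the maximum falls at either end. Then adjust promoter, temperature and magnesium. Because the aptamer also responds to pH, read all products after dilution into the same neutral dye buffer.

Relative output = best blank-corrected candidate signal ÷ best blank-corrected T7 signal.

Finally, make the riboswitch itself, measure its purified mass and examine it by denaturing electrophoresis. Where double-stranded RNA matters, assess it too, with T7 at matched pH.

Required volume = 20 mg ÷ (purified mg per mL of reaction × full-length fraction).

The evidence for acidic preferences is narrow and the mechanism unknown, so each enzyme needs its own test. A facility bound to one production pH should compare enzymes at that value.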